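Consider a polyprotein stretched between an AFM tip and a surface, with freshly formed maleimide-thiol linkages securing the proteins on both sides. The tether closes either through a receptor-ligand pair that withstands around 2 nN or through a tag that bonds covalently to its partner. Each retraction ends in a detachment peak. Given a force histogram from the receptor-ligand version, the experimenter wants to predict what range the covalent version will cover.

Links in series carry equal tension, so at a given loading rate, approximately:

F(detachment) = min[F(handle), F(tip anchor), F(surface anchor)].

Let C be the strength of a fresh, ring-closed adduct and O its strength after ring-opening hydrolysis, with O > C. Stretching promotes this conversion.

A reversible handle of strength H releases and permits reloading, especially of tip anchors. Tethers whose anchors have both opened can approach min(H, O).

A covalent handle takes each tether to failure in one pull. Little conversion occurs, and one closed ring suffices to hold detachment near C.

Hence, whenever H > C, covalent pickup lowers the ceiling. The intuitive prediction fails because it treats anchor strength as constant. The inequality need not hold for weak handles, and the argument does not cover previously hydrolyzed or maleimide-free anchors.

Accordingly, retain your cantilevers, and prefer the strong reversible pair for maximum force. This mechanism is inferred and gives no universal gap, so measure yours in a pilot. Test it by pre-hydrolyzing both ends and comparing single-tether medians and upper percentiles against untreated controls at matched loading rates.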